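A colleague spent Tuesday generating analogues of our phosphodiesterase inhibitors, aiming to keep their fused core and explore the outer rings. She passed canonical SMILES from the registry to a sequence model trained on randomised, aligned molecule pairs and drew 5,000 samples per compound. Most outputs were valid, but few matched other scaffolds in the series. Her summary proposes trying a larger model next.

Change the input atom order before changing models. Such models seem to preserve a string's beginning and edit its remainder, and canonical SMILES often put a side group first, exposing the core. Generate many randomised strings per inhibitor and keep one whose opening atoms cover the core, or finish it earliest. A first atom inside the core is not enough. This may recover several times as many scaffolds, although support is still narrow. Rerun a handful of compounds both ways at equal budget, checking that core retention and scaffold recovery rise together.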